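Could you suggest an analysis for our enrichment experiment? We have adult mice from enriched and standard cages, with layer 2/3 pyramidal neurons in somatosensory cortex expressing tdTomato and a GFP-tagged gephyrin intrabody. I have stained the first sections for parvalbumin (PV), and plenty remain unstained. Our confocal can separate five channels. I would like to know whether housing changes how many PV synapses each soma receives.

Most people would start by counting PV boutons opposite intrabody puncta. That could discard about 60% of appositions, and it favours large boutons. Some rejects are bystanders, but roughly 20–35% of real somatic inhibitory synapses lack detectable gephyrin.

Add VGAT and GABA-A receptor α1 to your remaining sections. Hide GFP, count PV/VGAT boutons with α1 between them and the soma, and validate distances using shifted channels. Then report gephyrin status separately. Other groups' findings vary, so check several GFP-negative contacts by array tomography.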